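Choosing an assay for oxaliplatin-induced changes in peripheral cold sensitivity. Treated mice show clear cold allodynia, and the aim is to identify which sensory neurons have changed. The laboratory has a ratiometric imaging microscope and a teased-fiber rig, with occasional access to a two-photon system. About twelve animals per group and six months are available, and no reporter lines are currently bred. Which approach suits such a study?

Fura-2 imaging of dissociated DRG neurons fits best, because it samples hundreds of cells per mouse without reporter lines. Image L3 to L5 neurons from treated and vehicle mice within 24 hours, harvesting at peak allodynia. Cool from 32°C to about 10°C, then classify cells by size and responses to menthol, allyl isothiocyanate, capsaicin and KCl. Treat the mouse as the replicate.

Dissociation removes terminals and can alter cold sensitivity, so two alternatives matter:

- Teased-fiber recording is better for changes at the endings and distinguishes A-fibers from C-fibers. Skin from the same mice can be used, which protects against a negative imaging result.
- In vivo two-photon DRG imaging best reveals newly recruited neurons with intact endings, but requires viral GCaMP delivery, surgical practice and dependable access.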